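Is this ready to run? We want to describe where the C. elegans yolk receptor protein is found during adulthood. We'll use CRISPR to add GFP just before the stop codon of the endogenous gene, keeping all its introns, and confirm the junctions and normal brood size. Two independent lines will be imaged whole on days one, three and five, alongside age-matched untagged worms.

It is. The retained introns catch the eye, because sequence carried along with a gene can add expression that a chosen promoter wouldn't predict. For that to mislead, though, you need an artificial combination whose pattern is being inferred from just one part.

That happens when this receptor's genomic sequence is put behind a germline promoter. Even one copy can be expressed in the intestine, possibly owing to GATA-factor sites in the introns, and the signal is easily written off as autofluorescence.

You are tagging the gene where it lives, with its own promoter and neighbours. Whatever those introns do there belongs to the pattern that you want to describe, and an endogenous tag is the standard way to see it. Leave them in, image both lines and the untagged worms at the same settings, and report the signal above background at each age.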